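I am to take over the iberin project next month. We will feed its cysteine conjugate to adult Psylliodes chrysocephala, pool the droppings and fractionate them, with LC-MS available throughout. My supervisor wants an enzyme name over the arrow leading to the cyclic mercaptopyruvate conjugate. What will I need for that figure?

Isolating the compound won't justify writing "aminotransferase." With sulforaphane, this beetle yields a 4-amino analogue that keeps the cysteine nitrogen and partly becomes the hydroxy conjugate during purification. The amount is unknown, and I must check whether iberin behaves likewise.

I'll examine crude extract and a precursor-free diet control for a peak 0.984 Da lighter. If I see one, I'll feed [¹³C₃,¹⁵N]cysteine conjugate, expecting a four-dalton gain if nitrogen stays and three otherwise. Either way, the arrow stays unnamed until I have assayed both transamination and amino-group oxidation.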